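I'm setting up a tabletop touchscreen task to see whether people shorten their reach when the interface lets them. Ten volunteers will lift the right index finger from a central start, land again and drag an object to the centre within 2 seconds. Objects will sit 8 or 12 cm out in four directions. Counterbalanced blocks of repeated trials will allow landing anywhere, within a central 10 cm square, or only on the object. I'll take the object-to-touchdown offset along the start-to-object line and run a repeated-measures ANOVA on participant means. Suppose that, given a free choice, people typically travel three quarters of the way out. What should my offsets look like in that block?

Your offsets should be about 2 cm for the 8 cm objects and 3 cm for the 12 cm objects, both on the start side of the object. If outward is positive, that is −2 and −3 cm, averaging about −2.5 cm.

Travelling three quarters of the way puts the finger down 6 or 9 cm from the centre, leaving a quarter of the distance uncovered. Since the shortfall is proportional, it grows by 1 cm between your two distances. In the ANOVA, that would appear as a distance effect within the free block, although whether ten people make it significant depends on how consistent they are. Nothing you've supposed predicts a direction effect.

Could you lose something by keeping only the component along the start-to-object line? Fingers will certainly land a little to either side. For that to alter the picture, people would have to veer so far that their progress along the line no longer reflected the length of the reach. Suppose someone lands 6 cm out and a full centimetre sideways. Their straight-line reach is about 6.1 cm, still nearly 2 cm short, and the offset you record is exactly what it would have been without the sideways error. Your start and goal are also both at the centre, so the outward reach and return drag share one axis, and the task offers no benefit for a detour. The projection captures the shortening you want to measure.

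For comparison, the object-only block should give offsets near zero, limited by the object's size. I would therefore expect the free block to sit roughly 2 to 3 cm inward of it, with the larger gap at the farther distance.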